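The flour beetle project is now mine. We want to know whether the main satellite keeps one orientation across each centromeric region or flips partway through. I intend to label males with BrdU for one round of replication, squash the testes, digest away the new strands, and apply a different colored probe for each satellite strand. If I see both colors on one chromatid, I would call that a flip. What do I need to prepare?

Normally I would reach for 45% acetic acid/2.2% formaldehyde, but in Drosophila testis squashes probed for rDNA spacers, that fixative gives signal without any BrdU. This comes from hands-on experience, with no measured comparison behind it. Beetle satellites are untested, so I will treat it as possible here, where it could pass for a flip.

The first thing to try is 13% acetic acid/4% formaldehyde, which gives scorable sister-specific signals in flies. My pilot needs BrdU-free testes in each fixative, beside labeled positive controls.

1. I will start from the fly schedule of 16–18 hours of BrdU feeding, swell testes in 0.5% sodium citrate for 5–10 minutes, and fix for 4–5 minutes.
2. I will squash, freeze in liquid nitrogen, remove the coverslip, dehydrate, dry and rehydrate.
3. Next come RNase A (37°C, 15 minutes), a 4% formaldehyde postfix, dehydration and drying.
4. To remove the labeled strand, I will stain with 0.5 μg/ml Hoechst 33258 for 15 minutes, irradiate (365 nm, 5400 J/m²), and digest with 3 U/μl exonuclease III (37°C, 15 minutes).
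5. I will wash, incubate in 50% formamide/2x SSC for 10 minutes, and dehydrate.
6. I will denature 1.5–3 μM probes (72°C, 5 minutes), chill them, hybridize (37°C, 16 hours), wash and mount.

Reagents get 1 mM EDTA, except just before and during digestion, which needs magnesium.

Should both BrdU-free sets light up, I will omit the enzyme. Signal that vanishes points to nicks, while signal that stays points to denaturation, leftover RNA or nonspecific binding. Should both be blank while labeled slides work, either fixative will do.

Going by flies, my best guess is that only the 13% set will be blank. With that result and working positive controls, I will score satellite orientation on 13% slides.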